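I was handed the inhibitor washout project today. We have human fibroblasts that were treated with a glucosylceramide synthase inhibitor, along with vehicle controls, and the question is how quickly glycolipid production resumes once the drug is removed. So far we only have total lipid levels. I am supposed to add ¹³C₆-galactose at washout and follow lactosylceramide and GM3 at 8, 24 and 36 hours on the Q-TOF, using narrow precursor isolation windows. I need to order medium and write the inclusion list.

The natural first move would be to wash into glucose-free DMEM and target M+6. But I need these cells to resume building lipids, and they get little energy from galactose. That may be why labeling is reportedly much poorer without glucose. Low-glucose DMEM has the same reported problem, so splitting the difference will not protect me. A weak signal could even look like lingering inhibition.

I will wash straight into growth medium containing 25 mM glucose and 2.5 mM tracer. The support for this is qualitative, and it may not be optimal. Before using less glucose, I would label spare wells for 24 hours at 0, 5 and 25 mM with identical tracer, checking both protein-normalized labeled amount and labeled fraction.

Narrow M+6 windows would also discard most of my labeled product, because UDP-galactose feeds UDP-glucose and both hexoses end up heavy. For singly charged GM3 at m/z 1151.7, I need 1157.7 and 1163.7, with equivalent shifts for lactosylceramide. I will sum both forms, confirm that M+12 dominates, and express recovery as incorporation relative to time-matched vehicle wells.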